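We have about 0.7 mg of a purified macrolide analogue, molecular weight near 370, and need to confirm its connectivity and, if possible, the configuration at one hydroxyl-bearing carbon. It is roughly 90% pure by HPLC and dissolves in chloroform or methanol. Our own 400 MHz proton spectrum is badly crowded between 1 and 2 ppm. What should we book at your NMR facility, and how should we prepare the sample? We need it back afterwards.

Book an overnight slot at 600 MHz or above, on a cryoprobe if available, for proton, COSY, edited HSQC, HMBC and ROESY spectra. HSQC should resolve much of the crowding, with selective TOCSY for remaining overlap. Skip direct carbon initially.

Dry the sample thoroughly and dissolve it in about 180 µL of deuterated chloroform, freshly passed through basic alumina to remove acid, in a 3 mm tube. Your purity is adequate, and gentle evaporation recovers the material. Bring the parent compound or its spectra if you can.

Couplings and ROESY may establish the hydroxyl centre's relative configuration, although ring flexibility can leave it ambiguous. The fallback for a secondary alcohol is Mosher ester analysis, which gives absolute configuration but consumes material.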